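Dear student,

Whenever an incidental trait raises a score, groups rich in that trait stand out for the wrong reason. Brain waves recorded with widely spaced electrodes seem faster when they contain more fine structure, probably because averaging cancels local timing gradients. The error repeats from animal to animal, so consistency offers no protection against it.

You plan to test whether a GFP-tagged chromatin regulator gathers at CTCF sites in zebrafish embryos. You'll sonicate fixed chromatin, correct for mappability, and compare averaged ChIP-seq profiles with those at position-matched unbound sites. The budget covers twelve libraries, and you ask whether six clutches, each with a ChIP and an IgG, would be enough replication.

Your sites, like those waves, differ in a structure that may raise the score, although by another mechanism. In mammalian cells, input alone can climb two- to threefold at intronic CTCF sites, probably because open chromatin is recovered more easily, and all your safeguards can miss it. If fish behave similarly, six clutches could give you six matching false peaks.

I would use three tagged and three untagged clutches, each with a GFP ChIP and a matched input of similar depth. Plot input at both bound and unbound sites, then test whether ChIP per input differs between them. Where it is higher, make sure that the denominator hasn't simply dipped. Since even a true excess over input can arise without the target, call it occupancy only if it vanishes in the untagged embryos.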